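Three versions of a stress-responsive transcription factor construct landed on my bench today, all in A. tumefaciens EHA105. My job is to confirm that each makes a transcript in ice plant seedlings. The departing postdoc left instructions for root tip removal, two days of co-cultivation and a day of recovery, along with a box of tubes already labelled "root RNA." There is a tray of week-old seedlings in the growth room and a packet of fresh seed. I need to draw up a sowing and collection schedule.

Those tubes need new labels, because the tissue to collect is the cotyledon. That is where EHA105 mostly delivers transient expression in young ice plant. Cut roots remain GUS-negative, so I could wrongly fail all three constructs by testing them. Taking off the tip is still worthwhile, as it lifts the success rate, but it tells me nothing about where to sample. Whole seedlings would likely just dilute what I am looking for.

First, I sow fresh seed. Only a small minority of week-old seedlings would express, and in the hypocotyl at that. I want them three days old, or five at a stretch.

Second, I induce the cultures in acidic AB-MES with 200 µM acetosyringone, trim the tips and start co-cultivation. An extra plate gets EHA105 carrying GUS behind our promoter, with an intron so that the bacteria cannot make the enzyme themselves. I will stain those plants intact at harvest. The case for cotyledons comes from a small body of staining work, and I want to see it hold here.

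Third, I size the pools by weighing spare cotyledon pairs and dividing the mass I want by the mass of one pair. Supposing 1.5 mg per pair and a 45 mg target that is under the column limit, that means 30 seedlings per pool. A little over twenty should have expressing cotyledons, though that counts plants and says little about cell numbers. My own staining rates will replace this guess.

Fourth, once the recovery day ends, I snip off cotyledons without any hypocotyl, blot them and drop them into liquid nitrogen.

Fifth, every construct gets a reference transcript reaction, a no-RT tube and a plasmid control. A sample showing only the reference sends me back to the stained plate first.

If roots become essential, A. rhizogenes A4 or A8196 is worth trying, with an early harvest and its own staining check.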